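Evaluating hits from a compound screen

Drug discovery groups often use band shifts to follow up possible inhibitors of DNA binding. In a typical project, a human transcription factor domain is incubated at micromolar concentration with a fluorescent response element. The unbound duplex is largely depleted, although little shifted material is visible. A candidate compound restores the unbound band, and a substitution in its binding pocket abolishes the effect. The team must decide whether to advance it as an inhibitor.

Establish where the restored DNA came from, and measure affinity in cleared solution, before advancing the compound. A molecule that merely stops protein and DNA from precipitating together also restores the unbound band, and it also needs an intact pocket.

First see whether unrelated DNA of similar length is depleted too. Then, using equal probe inputs, divide the free, discrete complex, well and smear signals by the protein-free lane's total. One minus their sum is the missing fraction, which normalization within lanes would hide. An inhibitor should drain the discrete complex. Recovery from wells or missing material, with the complex unchanged, suggests improved solubility. Check this by comparing signal before and after centrifugation, with and without compound, for both proteins.

Run full solution titrations on spun samples containing vehicle, saturating compound or a nonbinding analogue. If much material pellets, reduce protein or adjust salt or detergent first. Divide Kd with compound by Kd with vehicle, and require an increase clearly beyond replicate uncertainty and the analogue's effect. The frequency of such false hits is unknown, so test each series.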